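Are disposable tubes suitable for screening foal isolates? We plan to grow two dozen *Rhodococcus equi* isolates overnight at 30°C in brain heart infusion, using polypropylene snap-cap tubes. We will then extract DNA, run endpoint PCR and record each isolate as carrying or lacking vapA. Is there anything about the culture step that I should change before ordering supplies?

Your tubes are fine. The vessel matters when a culture has to show vapA switched off, because some plastics activate the gene at 30°C, with strongly inducing polypropylene giving around 70 times the mRNA found in glass. That kind of work calls for glass, or a plastic lot checked against it.

You are amplifying DNA, though, and an isolate carries the gene whether or not it is transcribing it. Order the polypropylene, include your normal positive and no-template controls, and score the bands as usual.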